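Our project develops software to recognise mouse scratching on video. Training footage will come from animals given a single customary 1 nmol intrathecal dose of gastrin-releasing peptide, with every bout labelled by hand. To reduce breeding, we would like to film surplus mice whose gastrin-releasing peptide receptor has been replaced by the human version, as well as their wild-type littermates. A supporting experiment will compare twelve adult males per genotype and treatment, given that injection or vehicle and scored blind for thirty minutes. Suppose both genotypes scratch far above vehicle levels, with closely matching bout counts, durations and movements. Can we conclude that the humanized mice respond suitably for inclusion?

The first place a difference could be hidden is at the receptor. A 1 nmol intrathecal dose is probably near the top of the response curve, so a human receptor with somewhat lower sensitivity or expression could still produce matching scratching. At that dose, some peptide might also act through related receptors. Both possibilities would matter if you were claiming equivalent receptor pharmacology. Your footage, however, will use the same dose and route as the supporting experiment, so you will have tested exactly the condition you intend to film.

Next, the injection itself could provoke grooming or scratching, and a misplaced dose could fail to reach the spinal cord. Responses far above vehicle in both genotypes show that delivery worked and that the peptide accounts for most of the behaviour. Blind scoring guards against expectations creating the match, and using littermates limits background differences in size, coat and movement.

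What finally reaches the software is a set of images and hand labels. A difference in how the mice scratch could affect training, but you have stipulated closely matching movements and durations as well as counts. Twelve animals per group cannot exclude a small difference in frequency, yet that would mainly alter how many examples each mouse supplies. Since every bout is labelled by hand, no label depends on assuming that the genotypes respond equally.

Yes, on those results you can conclude that the humanized mice respond suitably under the conditions tested. There is little risk that including them would distort the training footage, so go ahead and film them alongside their wild-type littermates as planned.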